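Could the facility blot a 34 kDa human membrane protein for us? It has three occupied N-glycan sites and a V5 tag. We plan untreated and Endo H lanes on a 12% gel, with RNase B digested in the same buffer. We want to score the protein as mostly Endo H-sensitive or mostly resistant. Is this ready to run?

Inactive enzyme would mimic resistance, but your RNase B will reveal that. I also considered that the treatment leaves a small remnant behind. Remnants can affect migration more than their weight suggests, probably through shape or detergent binding, and this misleads when a band's exact height is taken to mean that nothing remains. Even one GlcNAc left by Endo H can keep a protein of this size above its PNGase F product, so distinguishing one sugar from none calls for both digests side by side.

Your score, however, depends on whether the band drops by several kilodaltons. The stubs may well raise the digested band slightly, but sensitive protein will still fall well below untreated protein. Send the samples as planned, and we'll run your two lanes.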